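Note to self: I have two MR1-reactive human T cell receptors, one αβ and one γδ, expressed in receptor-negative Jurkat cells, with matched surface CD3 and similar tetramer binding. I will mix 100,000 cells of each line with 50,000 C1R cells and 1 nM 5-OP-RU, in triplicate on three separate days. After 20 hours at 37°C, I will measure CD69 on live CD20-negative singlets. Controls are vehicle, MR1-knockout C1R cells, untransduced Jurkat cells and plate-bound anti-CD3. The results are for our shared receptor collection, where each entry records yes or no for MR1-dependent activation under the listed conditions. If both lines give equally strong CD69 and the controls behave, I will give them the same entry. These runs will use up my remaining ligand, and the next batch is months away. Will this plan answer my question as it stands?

Equal CD69 after 20 hours could conceal quite different sensitivities. The marker saturates, 5-OP-RU is very potent, and similar tetramer binding does not guarantee similar signalling. That would matter if I were ranking the receptors. The collection records only whether MR1-dependent activation occurs under the listed conditions, however, and two receptors of unequal potency can both truthfully receive a yes. A titration would spend scarce ligand without changing either entry.

Could one of those yeses be false? Some γδ receptors recognise MR1 with little regard for the bound ligand, so that line might respond with vehicle alone. My vehicle wells would show this, and the response would still be MR1-dependent if it disappeared with knockout C1R cells. Recognition of something else on C1R would persist in the knockout, while activation unrelated to the introduced receptor would appear in untransduced Jurkat cells. Jurkat cells can also present ligand on their own MR1, but any substantial contribution would show up as residual signal in the knockout wells. Controls that behave leave little room for a misleading positive.

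The measurement itself looks secure. Excluding CD20-positive events and doublets keeps C1R cells and conjugates from contributing to the CD69 signal. Matched CD3 and the anti-CD3 wells would help me distinguish a true negative from a line unable to signal. Although 5-OP-RU decays in water, both lines face the same exposure, and strong activation would show that they received enough stimulus. Three separate days will tell me whether the call is reproducible.

Running out of ligand makes it tempting to fit in every question I might later have, but extra conditions would thin out the replication of the one I need answered now. I am confident that this design supports a yes or no for each receptor. I will run it as it stands and, if both lines respond and the controls behave, give them the same entry.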